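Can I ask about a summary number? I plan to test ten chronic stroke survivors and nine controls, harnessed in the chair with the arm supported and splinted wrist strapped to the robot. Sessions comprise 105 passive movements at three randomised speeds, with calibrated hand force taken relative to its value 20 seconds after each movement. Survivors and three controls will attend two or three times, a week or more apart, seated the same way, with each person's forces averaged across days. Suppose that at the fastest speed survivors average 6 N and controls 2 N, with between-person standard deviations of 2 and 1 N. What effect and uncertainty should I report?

The natural summary is the difference between group means, 6 minus 2, or 4 N. The independent units are people, so your sample sizes are ten and nine, however many movements each contributes.

I do wonder whether reseating someone on another day could shift their force. But you position them the same way, the load is calibrated, and each movement is referenced to its own 20-second value, which removes static offsets. Whatever day-to-day scatter remains is already included in the between-person standard deviations. To create this gap, repositioning would have to push survivors consistently upward by several newtons relative to controls, and nothing in the setup suggests that. Averaging more visits for survivors makes their individual values somewhat more precise without changing the expected mean.

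The spreads differ, so I'd use Welch's method. The standard error is the square root of (4/10 + 1/9), or about 0.71 N. With roughly 13.5 degrees of freedom, the 95% multiplier is about 2.15, giving a margin of 1.5 N.

Report that at the fastest speed, force relative to the 20-second baseline was 6 N (SD 2, n = 10) in survivors and 2 N (SD 1, n = 9) in controls, a difference of 4.0 N with a 95% confidence interval of about 2.5 to 5.5 N.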